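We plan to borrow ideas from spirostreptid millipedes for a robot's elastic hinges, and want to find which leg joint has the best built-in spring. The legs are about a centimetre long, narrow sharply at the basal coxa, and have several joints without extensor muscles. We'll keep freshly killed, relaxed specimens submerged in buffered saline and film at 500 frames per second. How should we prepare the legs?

Drying would normally be the first concern with cuticle, but submerged specimens take care of that.

Think instead about how you will get rid of every force except the one you want. A treatment that disables a process in one respect can leave it effective in another. Immunologists meet this with a mutant of the helper protein TAPBPR, which cannot bind its folded partner yet, when abundant, still gets that partner to the cell surface, probably by assisting newly made copies.

Your tempting negative control is a plucked leg, apparently free of hydraulics because the trunk is gone. But the narrow coxa seems to keep hemolymph, the animal's blood, inside. Bending probably pressurizes that fluid, which then pushes the joints open. You would overrate their elasticity and might copy a spring that scarcely exists.

Detachment therefore isn't enough. Film each leg with its coxa, remove the coxa, and repeat a comparable bend. The evidence is limited, but expect extension to slow from a fraction of a second to several seconds. Then isolate each candidate joint by cutting both adjoining segments at mid-length, leaving the ends open. These millipede joints may not extend at all. Stone centipede joints do stay fast in isolation and could be better models. Before copying any joint, cut its ventral membrane, sparing the dorsal hinge, and see whether recoil disappears.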